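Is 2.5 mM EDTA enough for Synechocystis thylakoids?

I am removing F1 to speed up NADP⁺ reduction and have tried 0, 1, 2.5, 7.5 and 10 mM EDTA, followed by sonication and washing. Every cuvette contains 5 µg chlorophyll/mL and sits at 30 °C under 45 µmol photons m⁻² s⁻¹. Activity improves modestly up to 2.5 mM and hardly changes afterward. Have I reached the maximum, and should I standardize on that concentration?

You can't tell from that curve. More EDTA relieves more proton backpressure, but it also pulls off more phycobilisomes. At your light level, losing those antennae can shrink a roughly twofold gain to about a third extra.

Repeat the series with antennae added back to every sample, including the zero. After two washes into buffer with 10 mM MgCl₂, combine 5 µg chlorophyll per milliliter with purified phycobilisomes providing around 18 µg phycocyanin and 9 µg allophycocyanin. In your stock, phycocyanin in mg/mL is (A615 − 0.474 × A652)/5.34, and allophycocyanin is (A652 − 0.208 × A615)/5.09. Keep the tubes dark on the bench for 20 minutes, pellet, and assay the resuspended membranes. Titrate the phycobilisomes upward until you see no further benefit.

Your target is the reconstituted zero-EDTA sample with 2 mM ADP plus 5 µM FCCP. I would start with 10 mM EDTA, although whether less works equally well is unsettled, and your series will tell you. If nothing comes close, blot for F1 and phycobiliproteins to check removal and rebinding.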